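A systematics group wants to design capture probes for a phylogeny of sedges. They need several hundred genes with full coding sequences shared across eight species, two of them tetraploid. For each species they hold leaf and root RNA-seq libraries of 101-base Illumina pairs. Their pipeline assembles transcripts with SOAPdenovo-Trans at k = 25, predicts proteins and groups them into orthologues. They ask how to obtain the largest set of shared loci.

Give SOAPdenovo-Trans error-corrected, strictly trimmed reads, even if nearly a quarter are discarded. The reason follows from how a locus reaches the probe list.

A shared locus must assemble in every species. If each recovers it independently with probability p, all eight do so with probability p^8. Real losses are correlated, but incompleteness still compounds.

Assembly, in turn, joins overlapping k-mers. A base of quality Q is wrong with probability e = 10^(−Q/10), so, assuming independent errors, a k-mer is correct with probability (1 − e)^k. For 25-mers, this is about 98% at Q30, 45% at Q15 and 7% at Q10. Poor read tails therefore supply mostly false k-mers.

Customary gentle trimming leaves these for the assembler to handle. Trinity and Trans-ABySS cope, and gain slightly from the coverage. SOAPdenovo-Trans at k = 25 can lose about half its BUSCO gene recovery, although graph disruption is only the probable explanation. This leads to the following procedure.

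1. Choose the assembler first. If the pipeline can change, default to Trinity or Trans-ABySS with light trimming.
2. Run Rcorrector on the raw reads. Save uncorrected reads for variant analysis, since correction may erase differences between the tetraploids' gene copies.
3. For SOAPdenovo-Trans, follow with Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30.
4. Test those reads at k = 21 and with multiple k-mers against Trinity. Either may be as complete or better, though multiple k-mers can reduce contiguity and accuracy.
5. Use both tissues. Compare pooling their reads with merging and clustering separate assemblies, judging by complete and duplicated BUSCO genes.
6. Assemble under both trimming regimes, because the evidence for Q15 is narrow. Compare BUSCO recovery, complete open reading frames and reads mapping back. If all are low, particularly with elevated GC content, look for adapters and trim harder before blaming depth.

Then infer orthologues and design probes from the best assemblies.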